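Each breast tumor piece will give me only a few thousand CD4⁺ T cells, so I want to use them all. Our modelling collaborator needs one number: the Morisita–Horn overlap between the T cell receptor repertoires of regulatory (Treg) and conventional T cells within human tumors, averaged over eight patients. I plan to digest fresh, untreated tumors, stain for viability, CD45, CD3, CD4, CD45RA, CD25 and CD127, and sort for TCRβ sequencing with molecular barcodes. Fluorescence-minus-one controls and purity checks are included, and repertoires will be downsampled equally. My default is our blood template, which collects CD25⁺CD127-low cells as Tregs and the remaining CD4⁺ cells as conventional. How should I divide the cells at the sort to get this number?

With only a few thousand cells, sampling is the first concern. However, Morisita–Horn is driven mainly by abundant clones, which you are most likely to recover, and barcodes and equal downsampling limit amplification and depth effects. Your estimate will be noisy, but that alone would not change the gates.

The larger question is whether the blood template identifies the same cells in a tumor. In blood, most conventional cells are resting, so CD25 and CD127 separate them from Tregs reasonably well. In a tumor, activated conventional cells can raise CD25 and lose CD127, moving into the Treg gate. Tregs with less CD25 can also fall into the remainder. Fluorescence-minus-one controls and purity checks cannot detect this, because the cells really do have the phenotype you sorted.

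That error acts directly on your number. Activated cells tend to belong to expanded clones, and a clone straddling the boundary appears in both tubes. For illustration, take two equally diverse repertoires with no true overlap. If a fifth of the Treg tube consists of representative conventional cells, the index becomes about 0.24. Averaging eight patients would preserve that bias.

FOXP3 staining would not fully solve this, since activated human conventional cells can express it, and fixation would put scarce template at risk. Your existing panel offers a better compromise. CD45RA-negative cells with the very highest CD25 and low CD127 are the most reliably regulatory, while CD25-negative cells are predominantly conventional. The ambiguity is concentrated between them, so forcing those cells into either tube gains numbers at the cost of meaning. Leaving them out does omit some activated conventional cells and possibly some real sharing, which is a reason to keep them separately.

I would therefore replace the two-way split with a three-way sort of live CD45⁺CD3⁺CD4⁺ cells. Collect CD45RA⁻CD25-highest CD127-low cells as Tregs, CD25-negative cells as conventional regardless of CD127, and everything else in a third tube, leaving a clear CD25 gap between the first two. Apply the same rule to all eight patients. Calculate the overlap from the first two tubes only, and give your collaborator that mean as the overlap between stringently defined populations, with the third tube banked outside the calculation.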